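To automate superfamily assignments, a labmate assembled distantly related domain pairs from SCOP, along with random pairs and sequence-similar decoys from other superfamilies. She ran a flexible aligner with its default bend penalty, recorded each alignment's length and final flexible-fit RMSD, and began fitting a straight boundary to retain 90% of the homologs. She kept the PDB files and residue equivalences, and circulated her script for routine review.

The boundary is sensible, but the RMSD feeding it should be replaced. Her decoys also contain fragments that fit well once moved separately. Bending thus pulls them toward the homologs, and the default penalty does not prevent it.

The script should preserve the N equivalences, preferably from before any closing extension by rigid distance, and drop the fragment movements. It should load those Cα atoms from the original PDB files, remove each centroid, and perform one Kabsch superposition with no outlier trimming. The root mean square of all N residual distances becomes the new feature and should usually exceed the old one.

She can then retrain s = RMSD − mN, accepting low scores and choosing the slope and threshold that reject the most negatives at her 90% target.

How much this helps needs checking locally. She should compare both features' true negative rates at that sensitivity on unseen superfamilies, for each decoy type. Strongly hinged homologs need manual review, and success here would not establish separation from unrelated domains of the same fold.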